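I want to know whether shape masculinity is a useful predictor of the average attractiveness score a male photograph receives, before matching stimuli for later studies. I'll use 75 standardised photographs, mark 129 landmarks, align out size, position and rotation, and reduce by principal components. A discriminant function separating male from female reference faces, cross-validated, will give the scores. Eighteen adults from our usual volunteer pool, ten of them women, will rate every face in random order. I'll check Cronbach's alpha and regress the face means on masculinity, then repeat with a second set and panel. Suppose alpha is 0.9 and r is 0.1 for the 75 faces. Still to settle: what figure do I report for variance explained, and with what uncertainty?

Variance explained is r squared, so 0.1 gives 1%. The sampling unit is the face. With 75 faces, the Fisher-transformed correlation has a standard error of 1/√72, or about 0.118, giving a 95% interval for r of roughly −0.13 to 0.32. Because that spans zero, the corresponding range for variance explained runs from zero to about 10%.

Could raters who like masculine faces be cancelling out raters who like feminine ones? They could, but I am predicting a photograph's average score from this volunteer pool. If preferences cancel in that average, masculinity really is a poor predictor of it, and later panels from the same pool should behave similarly. It would matter for a claim about individual taste, which I am not making.

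An alpha of 0.9 means the face means are reliable. Correcting for rating noise only raises r to about 0.105, so that is not hiding a strong relationship. The second set and panel will give an independent estimate, and if it is the same size, pooling should narrow the interval on r to roughly ±0.16.

I'll report that shape masculinity explained about 1% of the variance in mean attractiveness (r = 0.10, 95% CI −0.13 to 0.32, n = 75), with the data compatible with anything from none to about 10%. On this result it is not a useful predictor, and I'll match stimuli on their measured mean ratings.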